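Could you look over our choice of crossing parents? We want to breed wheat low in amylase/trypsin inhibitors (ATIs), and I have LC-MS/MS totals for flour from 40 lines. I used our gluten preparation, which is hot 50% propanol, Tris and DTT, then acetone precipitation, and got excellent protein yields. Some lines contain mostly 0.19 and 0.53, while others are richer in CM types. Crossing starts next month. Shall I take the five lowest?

Remeasure before choosing. Your preparation tends to under-recover 0.19, 0.53 and the inhibitor WASI while recovering CM types about as well as mild extraction, so lines rich in the former may look falsely low. Protein yield mostly reflects gluten and hides this.

Extract 50 mg flour twice in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Pool, vacuum-dry and digest. Expect higher totals, but experience varies between labs, so first compare both preparations in replicate on contrasting lines. Then rerank all 40 using one extraction.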